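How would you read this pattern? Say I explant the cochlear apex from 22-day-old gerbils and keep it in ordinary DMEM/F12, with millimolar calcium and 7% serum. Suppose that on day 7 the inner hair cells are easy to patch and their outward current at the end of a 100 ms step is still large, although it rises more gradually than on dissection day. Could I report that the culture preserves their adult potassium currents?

A large, slow outward current remains in these cells even after the fast BK current has gone. Your late measurement therefore cannot show that adult currents are preserved, and the gradual rise is what BK loss looks like.

Apical gerbil inner hair cells in this medium lose BK by about day 5, while staying recordable for at least eight days. Millimolar calcium suppresses the resting transducer current, which helps maintain BK. The stress of explantation may contribute too.

Reopen your traces and read the current near −25 mV, 0.7 ms after step onset, using the same time point for the acute cells. Then examine hyperpolarising steps from −64 mV. The immature inward rectifier I_K1 can return, at roughly 100 pA by day 8, although the evidence for that is thinner.

To retain BK longer next time, buffer calcium to about 40 µM, with acute tissue and equally old untreated cultures as controls. For these data, if the early current has collapsed, report that the cells survived but regressed.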